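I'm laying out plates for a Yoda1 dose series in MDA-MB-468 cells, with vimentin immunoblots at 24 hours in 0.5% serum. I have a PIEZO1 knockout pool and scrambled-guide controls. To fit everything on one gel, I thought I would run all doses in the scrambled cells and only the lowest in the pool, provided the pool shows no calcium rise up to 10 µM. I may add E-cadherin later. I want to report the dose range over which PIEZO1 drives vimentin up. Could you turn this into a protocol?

Blot vimentin in both populations at every dose you intend to make a claim about, even if it takes more gels. In this line and serum level, pooled knockout only partly reverses Yoda1's vimentin increase at 24 hours and E-cadherin decrease at 72 hours, although the acute calcium rise is abolished. In other cells, slow effects often disappear with PIEZO1 loss. Results aren't consistent between labs, so measure your pool without expecting either outcome.

1. Plate the pool and scrambled cells together. Give each the full dose series and its own matched vehicle, keeping serum and timing identical.

2. Use the calcium assay to confirm loss of the acute response. A flat trace at 10 µM does not make that dose, or lower ones, specific for protein effects.

3. Harvest at 24 hours, and put both populations' samples for a given dose on the same blot with their vehicles. If you add E-cadherin, collect separate plates for protein at 72 hours. An early transcript measurement cannot replace either blot.

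4. Normalise for loading, then calculate Yoda1 minus vehicle for each population at each dose. Subtract the pool's response from the scrambled response. That difference is what you can credit to PIEZO1.

5. Wherever the response shrinks without vanishing, write "partly reversed" and leave the rest unassigned. Yoda1 might be acting on something else, or the pool might retain channel activity below the calcium assay's detection limit.

6. If you need to know whether that rest is off-target, try repeating the comparison in validated null clones. A response in truly null cells does not require PIEZO1. Cloning costs weeks and introduces clonal variation, so begin with vimentin alone.

Label the overall curve "Yoda1-induced vimentin", and report a PIEZO1 contribution at those doses where the knockout reduces it.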